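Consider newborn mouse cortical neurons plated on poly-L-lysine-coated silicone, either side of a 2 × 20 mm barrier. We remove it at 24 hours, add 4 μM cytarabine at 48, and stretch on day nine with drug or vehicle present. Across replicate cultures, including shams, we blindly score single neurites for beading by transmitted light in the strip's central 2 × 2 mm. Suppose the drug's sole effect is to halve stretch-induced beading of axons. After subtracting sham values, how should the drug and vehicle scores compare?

Let's draw the strip first. It is 2 mm wide, so our central square avoids the ends but reaches both cell borders. Transmitted light doesn't identify axons, so could we be scoring dendrites too?

Subtracting shams removes spontaneous beading and the baseline effects of cytarabine and handling. It doesn't remove stretch-induced dendritic beading, which would remain in both arms and pull their ratio towards one. If dendrites supply a fraction f of the vehicle's stretch-induced score, our drug-to-vehicle ratio becomes 0.5 + 0.5f.

Now we size f. By day nine, dendrites extend roughly 100 to 200 µm, whereas axons can run a millimetre or more. The barrier keeps cell bodies out during attachment, and cytarabine limits glial expansion afterwards. Dendrites should therefore occupy only narrow margins, which they share with many axons. Even if they supplied 10 to 20% of the signal, our ratio would be 0.55 to 0.60. To reach 0.75, they would have to supply half, which is implausible unless we deliberately score beside the cell bodies.

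So we expect the sham-subtracted drug score to be about half the vehicle score, with any dendritic contribution nudging it only slightly higher.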